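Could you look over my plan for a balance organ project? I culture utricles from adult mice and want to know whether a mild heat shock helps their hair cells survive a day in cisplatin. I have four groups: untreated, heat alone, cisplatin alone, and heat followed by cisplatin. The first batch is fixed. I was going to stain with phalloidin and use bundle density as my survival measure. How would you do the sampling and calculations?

The main change I would make is to confirm a cell body beneath each bundle. In neonatal cochlear cultures, cisplatin can decapitate hair cells, so surface counts include remnants and run several percent high. That rate is not established for adult utricles. Your cells may also shed bundles and stay alive, which could reverse the bias. Use this first batch to find out.

1. Stain all four groups for myosin VIIa as well as with phalloidin, so that both bodies and bundles are visible.
2. Choose fields of fixed area at matched locations. Keep striolar and extrastriolar fields apart, since their sensitivity may differ.
3. Collect confocal sections from the bundles to the bottom of the hair cell layer. Trace each bundle through successive sections. In such crowded tissue, a projection can easily place a remnant over a neighboring cell.
4. Sort what you see into bundles joined to bodies, bundles alone, and bodies alone. Only the joined ones count as intact. Present the bodies alone alongside them, because they may be damaged survivors and could be numerous.
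5. Average the fields within each utricle for each region. Percent intact survival is then 100 × mean treated intact density / mean control intact density. Compare cisplatin with untreated tissue, and heat plus cisplatin with heat alone.
6. For each group, divide bodiless bundles by all bundles to obtain d. Multiplying bundle-based survival by (1 − treated d) / (1 − control d) gives intact survival and shows how much the remnants contributed.

Keep both labels unless this pilot shows that both kinds of mismatch are negligible, and check again if you change dose or exposure time. Please don't borrow a correction from cochlear work. Finally, describe any benefit as more cells intact at fixation, since function and lasting survival need their own tests.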